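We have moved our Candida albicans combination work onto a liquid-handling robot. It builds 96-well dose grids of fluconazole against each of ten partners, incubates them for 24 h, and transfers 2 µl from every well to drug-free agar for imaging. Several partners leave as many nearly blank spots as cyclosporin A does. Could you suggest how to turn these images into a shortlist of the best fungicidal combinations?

Change the transfer time before building a score. Your images reflect one day of exposure, and a nearly empty well can repopulate in fluconazole by day three. That includes cyclosporin wells. Incubating the agar longer will not reveal this, because the recovery in question happens in the drugs.

Prepare duplicate grids, spotting one at 24 h and the other at 72 h. Resuspend every well first, and image the agar after 24–48 h. Shortlist partners whose 72 h spots stay blank. Late recovery has been examined in few settings, so compare the two grids to see its extent in yours.

One colony in 2 µl represents 500 CFU/ml, which is too coarse to establish three logs of killing from 10⁵ CFU/ml. Repeat shortlisted conditions in replicate with untreated and single-drug wells, and plate 100 µl of washed, undiluted cells alongside serial dilutions.

Order the partners by starting log₁₀ count minus 72 h log₁₀ count, requiring three logs for a fungicidal call. Those below 10 CFU/ml share first place, although they may still contain survivors.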